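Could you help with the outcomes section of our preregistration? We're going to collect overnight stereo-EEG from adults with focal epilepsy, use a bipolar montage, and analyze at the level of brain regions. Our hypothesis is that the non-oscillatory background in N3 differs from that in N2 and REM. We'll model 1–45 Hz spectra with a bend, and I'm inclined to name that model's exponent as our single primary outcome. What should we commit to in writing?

Register knee frequency as the primary outcome, and predict that it will be lower in N3 than in either N2 or REM. With your design, the knee-model exponent is close to constant across those stages. You would be tying your hypothesis to a number that is likely to show little even when the spectra clearly differ.

Name two secondary outcomes, the knee-model exponent and the fixed, straight-line exponent. Expect the latter to separate all three stages, but don't equate that with a change in high-frequency slope, since a falling knee also tilts a fitted line. Leave the N2 versus REM knee contrast exploratory, as no difference there has been established.

Then commit to this procedure.

1. Estimate power by Welch's method, with 15-second Hamming windows and 50% overlap.

2. In specparam, permit at most eight peaks of width 1–12 Hz, setting minimum height to 0 and threshold to 2.

3. Fit log10 P(f) = b − log10(k + f^χ), with b as offset and χ as exponent. Define the primary outcome as k^(1/χ), in hertz. Obtain the fixed exponent by refitting with k equal to zero.

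4. Compare models stage by stage with BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, MSE is the mean squared error, and p is three for every peak plus two (fixed) or three (knee). Prefer the lower score and call differences below 2 weak. State that you will use the fixed exponent if its model wins.

5. Otherwise, fit lines well beneath and well beyond the knee. Reserve the claim of a knee shift for spectra with low-frequency plateaus and upper slopes that agree across sleep stages. If those criteria fail, report both slopes and present the knee descriptively. Present it descriptively, too, whenever the range is too short to test them.

Your key sentence can read: "The primary outcome is regional knee frequency, contrasted between N3 and each of N2 and REM, and reported with both exponents."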